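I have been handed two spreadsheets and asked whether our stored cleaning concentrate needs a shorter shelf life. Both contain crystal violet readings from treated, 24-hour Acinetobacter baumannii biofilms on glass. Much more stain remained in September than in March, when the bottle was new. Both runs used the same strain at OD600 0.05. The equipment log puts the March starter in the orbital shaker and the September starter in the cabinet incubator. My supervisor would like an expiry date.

The March starter was shaken, while the September one stood still. That alone could explain the extra stain, because static starters build much heavier biofilm on glass in a day. The matching ODs do not reassure me, since dilution sets cell density without resetting the cells' history. The cleaner may simply have faced more material in September, so I cannot set a date from these sheets.

I need stored and fresh concentrate tested side by side. I will grow at least three independent starters in low-salt LB, unshaken, for about 24 hours at 37°C, keeping tubes and volumes alike. I will mix each only at harvest and dilute it immediately to 0.05. Each suspension will seed upright coverslips for stored cleaner, fresh cleaner and untreated controls.

After 24 hours, I will treat, stain, subtract blanks, and calculate removal as 1 − treated/untreated within each starter. If the stored product removes clearly less, I will test intermediate ages before proposing an expiry. If they agree closely, this assay gives me no reason to shorten it.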